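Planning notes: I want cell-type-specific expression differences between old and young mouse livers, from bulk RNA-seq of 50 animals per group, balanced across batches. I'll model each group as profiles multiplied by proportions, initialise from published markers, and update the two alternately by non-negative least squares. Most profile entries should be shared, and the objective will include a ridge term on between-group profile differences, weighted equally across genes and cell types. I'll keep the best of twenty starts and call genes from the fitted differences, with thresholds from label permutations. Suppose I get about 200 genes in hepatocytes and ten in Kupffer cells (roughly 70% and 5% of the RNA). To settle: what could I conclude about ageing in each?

I need to compare how strongly the data and penalty act on each cell type. The same profile change moves bulk expression fourteen times more through hepatocytes than through Kupffer cells. Its leverage in squared error is roughly 200 times greater, yet the penalty is identical. A ridge strong enough to stabilise the fit will therefore suppress Kupffer differences far more.

Where does that signal go? A Kupffer change of 100 units shifts the bulk by five, which a hepatocyte change of about seven also explains, at roughly one two-hundredth of the penalty. Only variation in proportions between mice distinguishes these explanations, and a Kupffer share varying by perhaps a percentage point or two offers little. Kupffer changes can thus be both lost and credited to hepatocytes. Permutations calibrate the case of no age effect, so they won't correct misassignment, and twenty starts all share the bias.

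I couldn't conclude that Kupffer cells age less, since 200 versus ten could arise from abundance alone. The ten are tentative, and the 200 are liver ageing candidates, probably largely hepatocytic but suspect wherever other cells express them strongly. I'd use abundance-scaled or adaptive penalties, test recovery of simulated Kupffer-only changes, and settle the comparison with sorted cells or single-nucleus sequencing.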